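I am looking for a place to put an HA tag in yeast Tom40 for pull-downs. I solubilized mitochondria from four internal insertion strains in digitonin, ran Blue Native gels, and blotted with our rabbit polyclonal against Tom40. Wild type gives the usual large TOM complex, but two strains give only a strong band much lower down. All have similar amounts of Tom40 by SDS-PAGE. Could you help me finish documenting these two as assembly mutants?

First find out whether the large complex is really absent. An insertion can spoil the serum's main epitopes while neighboring subunits cover the rest, leaving only a smaller form visible. SDS exposes buried sites, so your matching denaturing signals cannot exclude this.

1. Confirm delivery by fractionation and protease accessibility, with an intermembrane space protein as the integrity control. Check that digitonin solubilizes each variant.
2. Most importantly, blot each extract twice, once with anti-Tom40 and once with anti-HA. Include untagged wild type and a working variant tagged elsewhere. Titrate both antibodies on native blots and take several exposures.
3. Whatever those show, measure precursor import and complementation at native expression, because HA can be hidden too. Conductance is less informative here, since each Tom40 barrel has its own pore.

A specific full-size band with either antibody shows that some complex forms. Normal import without that band suggests a hidden, scarce or detergent-sensitive complex, or an active smaller form. Report impaired assembly or stability when both antibodies find only smaller forms and import suffers accordingly.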